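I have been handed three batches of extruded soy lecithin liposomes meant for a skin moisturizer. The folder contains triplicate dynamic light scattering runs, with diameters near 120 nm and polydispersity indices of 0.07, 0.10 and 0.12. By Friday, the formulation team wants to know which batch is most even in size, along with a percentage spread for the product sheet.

What catches my eye is that every width here comes from light scattering alone. The polydispersity index (PDI) underweights small particles and responds to aggregates, so 0.07 could conceal a broad batch, and 0.12 could be the tightest. Triplicates show only precision. I won't call anything narrow or quote √PDI as a spread. I'll check all three for mixed shapes by cryogenic transmission electron microscopy, fit small-angle X-ray scattering with a suitable vesicle model, and rank by radius standard deviation over mean radius. Until then, I'll report uniformity as unestablished.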